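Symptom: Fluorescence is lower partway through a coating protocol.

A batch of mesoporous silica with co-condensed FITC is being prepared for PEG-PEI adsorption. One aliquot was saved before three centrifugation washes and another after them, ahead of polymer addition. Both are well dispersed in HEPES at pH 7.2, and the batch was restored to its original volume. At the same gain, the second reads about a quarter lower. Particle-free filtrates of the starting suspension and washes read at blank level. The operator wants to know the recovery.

Likely cause: Some particles were discarded with the washes.

Reasoning: A fall in fluorescence would be ambiguous if one aliquot carried PEG-PEI, since that coating can make the embedded fluorescein many times dimmer with no loss of silica. Here, both aliquots were taken before any polymer went in. They contain the same bare material in the same buffer, and the filtrates show no sign of free dye. Signal can therefore be read as proportional to particle concentration in the ordinary way.

Action: Use readings within the instrument's linear range and calculate recovery = (after washing − blank)/(before washing − blank). A blank-corrected drop of a quarter means that about three quarters of the particles remain. Multiply the starting silica mass by this fraction, and use that mass to work out how much polymer to add. There is no need to dissolve the aliquots or build a separate curve for each.

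Prevention: If the loss matters, spin for longer and remove the supernatant more gently, leaving the loose edge of the pellet undisturbed.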